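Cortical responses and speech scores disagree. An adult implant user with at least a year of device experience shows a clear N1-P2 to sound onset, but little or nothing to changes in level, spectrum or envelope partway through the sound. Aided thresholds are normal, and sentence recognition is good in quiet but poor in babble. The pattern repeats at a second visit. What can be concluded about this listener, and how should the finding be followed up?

The listener detects sound at the cortical level and may encode changes within it poorly, which would fit the difficulty in babble. That remains tentative, because change responses are smaller than onset responses and can be absent for changes that are clearly heard. Poor scores in babble are also common with implants, and good scores in quiet imply that many changes are getting through. Repetition makes chance less likely, but would reproduce a weakness in the method too.

I would follow up in this order:

1. Measure discrimination of the same stimuli with a three-interval forced-choice task. This best separates a perceptual limit from an insensitive recording.
2. If discrimination is good, record very large changes with 200 to 300 accepted sweeps, at least a second after onset. Check residual noise, alertness and implant artifact. For envelope changes, use full modulation depth, since shallower modulation often evokes no change response even when encoded. The 40 Hz steady-state response can test shallower depths, provided you can remove the artifact and confirm a neural delay from its phase.
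3. If it is poor, inspect the processor output, since compression and noise reduction can flatten changes. Retest with adaptive features off or with direct stimulation.
4. If changes are delivered but not heard, check impedances, loudness growth and electrode discrimination. Remap accordingly, with imaging if one region is suspect.

If discrimination and repeat recordings are both good, assess attention and working memory. Meanwhile, offer directional processing and a remote microphone, and avoid deactivating electrodes on the EEG evidence alone.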